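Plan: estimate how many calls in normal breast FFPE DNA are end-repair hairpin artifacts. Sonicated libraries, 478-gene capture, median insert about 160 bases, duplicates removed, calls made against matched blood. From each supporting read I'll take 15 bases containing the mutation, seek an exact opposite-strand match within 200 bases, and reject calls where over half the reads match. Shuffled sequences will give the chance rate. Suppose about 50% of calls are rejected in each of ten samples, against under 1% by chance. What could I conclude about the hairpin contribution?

Let's follow one molecule. Fixation, extraction and sonication leave it damaged and partly single-stranded. If a free 3′ end folds onto a nearby imperfect inverted repeat, end repair extends it using its own strand as template. We now have sequence copied from the opposite orientation, and its differences from the reference look like mutations. Blood doesn't share them at callable levels, so they survive subtraction. Independent molecules can fold at the same site, so they also survive duplicate removal.

Where do we lose them? Some never ligate or get captured, and others are soft-clipped and never called. Those leave both numerator and denominator, so our number describes calls, not damaged molecules. Among the calls, we miss copied tracts shorter than 15 bases, tracts with a further error, and sites where half or fewer of the reads match. Distant templates escape too, although 200 bases is a reasonable window for 160-base inserts. These losses make us undercount.

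What could get in wrongly? Shuffling destroys natural repeats and low-complexity structure, so it may understate chance matching. But a random 15-mer has only roughly a one in a few million chance of matching across 400 positions, and here the match must include the mutant base. To explain our result, nearly half of unrelated errors would have to complete perfect inverted repeats, which is implausible in a gene panel. True mutations can arise by template switching, but normal breast should have few detectable somatic mutations of any kind. Placing simulated substitutions in real panel sequence would tighten the background estimate.

So we can conclude that about half the calls in these libraries carry the hairpin signature and are very likely fold-back artifacts, probably a somewhat conservative estimate. End repair is the likely step, although sequence alone doesn't prove that. The remaining half aren't thereby real mutations, since deamination and other damage pass this filter.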